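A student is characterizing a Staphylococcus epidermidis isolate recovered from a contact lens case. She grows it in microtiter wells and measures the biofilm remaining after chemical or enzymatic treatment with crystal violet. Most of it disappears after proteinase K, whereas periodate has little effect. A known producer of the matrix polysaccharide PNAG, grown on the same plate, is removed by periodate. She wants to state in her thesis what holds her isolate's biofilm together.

**1. What can she conclude so far?**

She can say only that protein contributes, with PNAG undetermined and a mixed matrix possible. A biofilm can require PNAG and still withstand periodate, probably because opening sugar rings does not sever the polymer. Her control shows that the reagent is active, but other PNAG-dependent biofilms need not respond alike. Protease sensitivity does not exclude a second essential component.

**2. Which experiment should come next?**

The decisive addition is dispersin B, an enzyme that hydrolyzes PNAG. She should treat washed wells with 20 µg/ml at 30°C for 30 minutes. Separate wells receive two hours at 37°C in proteinase K (100 µg/ml in 20 mM Tris, 100 mM NaCl, pH 7.5) or sodium metaperiodate (10 mM in 50 mM acetate, pH 4.5). Each treatment is paired with its buffer.

Blank-corrected crystal violet readings give percentage removal as 100 × (1 − treated/control). She should require starting biomass well above background and judge removal against replicates and references that do and do not depend on PNAG.

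To confirm production, she boils equal quantities of cells in 0.5 M EDTA for five minutes, treats the supernatant with proteinase K, and performs an anti-PNAG dot blot. Finding ica genes would not suffice.

**3. How should she read the outcome?**

Detachment by both enzymes indicates a mixed matrix, and detachment by dispersin B alone indicates PNAG dependence, irrespective of periodate. Protease-only detachment with a negative blot indicates a protein-dependent, PNAG-independent biofilm. With a positive blot, PNAG is present but its structural role is unproven. Periodate sensitivity without dispersin B sensitivity or a blot signal suggests another carbohydrate. No detachment leaves the matter unresolved.

Laboratories disagree about how often periodate misses PNAG, and some never see it happen. She can tell whether it happens here by checking for a blot-positive biofilm that survives periodate but detaches with dispersin B.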